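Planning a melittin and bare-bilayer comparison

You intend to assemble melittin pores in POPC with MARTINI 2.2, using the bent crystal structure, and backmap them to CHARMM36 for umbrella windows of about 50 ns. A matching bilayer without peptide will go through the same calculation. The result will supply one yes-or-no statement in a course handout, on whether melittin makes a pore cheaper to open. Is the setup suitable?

Yes. This setup causes trouble when the conclusion rests on the size of the nucleation free energy or on whether the pore is metastable. The secondary structure assigned in the coarse-grained model sets starting structures that short atomistic windows retain. In cholesterol-free POPC, the kinked assignment comes out roughly 25 kJ/mol above a continuous helix, while both look converged. Results differ between labs, so anyone who needs those quantities should check by computing both profiles, and report both if they disagree.

Your handout asks only whether melittin lowers the cost. The kinked assignment is adequate for that. It gives the higher of the two free energies and still makes the pore cheaper than in a bare bilayer. Changing to a helix would enlarge the reduction and leave the answer the same, whatever accounts for the gap between them.

Proceed in the usual way.

1. Keep the crystal-derived assignment and record it with your other settings.
2. Match the lipid composition, patch size, temperature and salt between the peptide system and the bare bilayer.
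3. Prepare independent replicas of each system, backmap them, and equilibrate before collecting data.
4. Use the same pore coordinate and window positions for both systems, covering the range from intact membrane to open pore.
5. Confirm that neighboring histograms overlap and that the profiles have stopped drifting. Add windows or sampling where needed.
6. Set each profile to zero at the intact membrane, and compare the free energies at the same stage of pore opening.
7. Confirm that the reduction with melittin exceeds the uncertainty between replicas.

There is no need to build a second peptide topology for this question. Run the calculation as planned and, once the difference clears the replica error, state in the handout that melittin lowers the cost of opening a pore.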